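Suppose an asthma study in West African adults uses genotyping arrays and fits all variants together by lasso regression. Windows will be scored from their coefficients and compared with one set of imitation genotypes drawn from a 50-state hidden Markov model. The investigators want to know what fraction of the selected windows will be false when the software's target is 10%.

Estimate that fraction by simulating traits on the study's own genotypes. The reason follows from how hits are produced.

Inheritance correlates nearby variants. The imitations, called knockoffs, should preserve those correlations while adding no information about the trait. If they do so perfectly, a noncausal window and its knockoff are equally likely to win, so knockoff wins estimate false real wins. The advertised rate depends on that symmetry, which a fitted model does not guarantee.

In simulated European-like sequencing with separate window tests, 50-state knockoffs exceed their target. That does not settle matters for African array data scored by lasso, though a similar excess would make 10% optimistic.

By definition, the false discovery rate is the mean of V/max(1, S), where S windows are selected and V of them contain no causal variant. Planting causal variants makes V countable. So simulate a few hundred traits on a typical 200 kb region, run the unchanged pipeline, and average this ratio separately for rare and common variants, boosting effects if S is nearly always zero. Retain the pipeline if both means satisfy the target within simulation error. Otherwise, publish the simulated rates.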